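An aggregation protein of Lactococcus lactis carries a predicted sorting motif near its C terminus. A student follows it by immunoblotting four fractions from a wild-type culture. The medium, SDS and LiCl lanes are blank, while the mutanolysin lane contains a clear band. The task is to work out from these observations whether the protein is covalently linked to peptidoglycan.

Start from what produces each lane. Blank medium and wash lanes require only an attachment that survives those conditions. A digest band requires only that retention depend on intact wall. Covalent linkage, tight binding and entrapment can each satisfy both requirements, so these lanes establish only tight association.

The explanations differ in that covalent anchoring needs sortase and its motif. Therefore, remove all sortases or mutate the motif, then compare equally loaded fractions. Displacement into medium or washes supports sortase-mediated anchoring. An unchanged pattern decides nothing, so seek the peptidoglycan-linked peptide by mass spectrometry.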